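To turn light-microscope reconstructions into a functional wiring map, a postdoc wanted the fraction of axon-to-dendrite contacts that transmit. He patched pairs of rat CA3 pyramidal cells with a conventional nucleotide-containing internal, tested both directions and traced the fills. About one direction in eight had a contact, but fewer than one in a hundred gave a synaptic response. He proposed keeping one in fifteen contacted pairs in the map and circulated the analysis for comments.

Adopting that factor could erase most of the working connections from the map. It assumes that patching reveals every transmitting pair, yet the recording itself can mask CA3 synapses, possibly through ATP and GTP released as pipettes approach. Even flawless recordings can detect 1% or less where nucleotide-free patching or voltage imaging detects 4–5%. His abundant contacts argue against severed axons, but they cannot distinguish suppressed synapses from contacts with no synapse.

He should alternate his internal with an ATP/GTP-free one in separate slices, matching age, temperature, subregion and cell distance, until each has roughly 500 tested directions. He should minimise pressure and repeat approaches, and check for rundown. He can then compare the two detection rates as a ratio, with intervals accounting for animal, and recalculate responding directions divided by contacted directions for each solution.

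If the nucleotide-free value is clearly higher, his original factor partly reflects the pipette solution. Support for this effect is still narrow, so he should measure it and avoid simply scaling up his old result.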